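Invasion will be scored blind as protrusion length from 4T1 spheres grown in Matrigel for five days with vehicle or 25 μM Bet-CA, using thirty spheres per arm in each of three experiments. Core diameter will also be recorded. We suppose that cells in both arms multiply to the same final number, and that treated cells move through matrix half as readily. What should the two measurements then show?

Protrusion length records how far cells advance beyond the core, which depends on movement and on the supply of cells behind the tips. Core diameter records the number, size and packing of the cells that stay behind.

A toxic compound could shorten protrusions without affecting movement, simply by leaving fewer cells. However, that would require a substantial cell deficit and would usually shrink or loosen the core. Both arms are assumed to reach the same number, so killing cannot explain a difference here. If movement were also unaffected, both measurements should match vehicle.

Cells that fail to leave could instead enlarge the treated core, but diameter varies only with the cube root of volume. As a rough illustration, if protrusions hold 20% of control cells and 10% of treated cells, the treated core is about 4% wider. A conspicuous difference would require much of the control sphere to have dispersed.

Length also need not scale exactly with motility. Steady outward migration at half speed gives half the distance, whereas halving the diffusion coefficient of randomly wandering cells gives about 70%. Extension driven by division would narrow the gap further, but would not reverse it.

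Treated spheres should therefore show clearly shorter protrusions, roughly 50 to 70% of vehicle length when measured from the core edge, with cores about the same size or slightly larger. That pattern would support reduced invasion without reduced growth.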